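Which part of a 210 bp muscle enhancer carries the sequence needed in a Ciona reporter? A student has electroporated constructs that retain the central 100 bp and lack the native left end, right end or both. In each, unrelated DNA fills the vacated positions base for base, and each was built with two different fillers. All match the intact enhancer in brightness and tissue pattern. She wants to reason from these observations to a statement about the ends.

A hasty inference from trimming would confuse working alone with tolerating altered flanks. Expression depends jointly on core, neighboring sequence and spacing, so write it as E(core, flanks, spacing). Deletion changes the last two together, leaving open whether substitution would silence the core. Here, however, spacing stayed fixed, and she measured E(core, filler, native spacing) ≈ E(core, native flanks, native spacing) for each end and both, with two fillers. The ordinary conclusion therefore follows directly: the native end sequences are unnecessary for muscle expression in this reporter.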